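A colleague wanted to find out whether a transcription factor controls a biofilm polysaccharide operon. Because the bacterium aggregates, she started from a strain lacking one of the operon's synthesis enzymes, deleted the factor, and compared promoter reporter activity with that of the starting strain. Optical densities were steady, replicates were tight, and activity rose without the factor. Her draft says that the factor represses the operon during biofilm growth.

Repeat the comparison with the synthesis pathway intact, and let that result decide what the draft says. Neither current strain makes the polysaccharide. Losing the enzyme can change how much the factor matters to the promoter, creating a reproducible difference that is barely present in producing cells. Tight replicates cannot reveal this.

The experiment needs wild type, each single mutant and the double mutant, all carrying the same reporter and grown together under biofilm conditions. She should deal with aggregates at harvest by homogenizing whole cultures and confirming that aliquots match. Failing that, she should lyse thoroughly and normalize all strains to protein.

For each background, she should give the ratio and the difference between activities without and with the factor, then test the interaction in a two-way ANOVA on log activity. Agreement would justify using her convenient strains under these conditions. A rise confined to the enzyme mutant calls for rebuilding the strains. If it recurs, she should describe it as background dependent and drop the claim about normal biofilms.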